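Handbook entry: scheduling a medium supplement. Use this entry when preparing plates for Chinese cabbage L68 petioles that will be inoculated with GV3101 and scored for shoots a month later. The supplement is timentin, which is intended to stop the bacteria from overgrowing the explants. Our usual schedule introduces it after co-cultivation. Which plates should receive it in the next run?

1. Add timentin to the shoot induction plates as usual, because it must be present when the bacteria need suppressing.
2. Leave it out of co-cultivation, because gene transfer requires active bacteria.
3. Pour germination plates without it. Early dosing matters for tenoxicam, which improves shoot recovery in inoculated L68 when given to the donor seedlings but gives no gain later. Timentin acts on the bacteria themselves, and they are absent at germination.
4. Transfer explants to the timentin plates when co-cultivation ends, and keep to the normal scoring schedule.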